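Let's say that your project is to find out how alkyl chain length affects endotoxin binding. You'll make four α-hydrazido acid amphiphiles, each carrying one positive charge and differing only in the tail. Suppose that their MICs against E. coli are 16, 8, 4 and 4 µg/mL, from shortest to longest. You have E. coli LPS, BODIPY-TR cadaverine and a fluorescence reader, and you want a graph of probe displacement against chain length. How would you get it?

Most of you would pick one generous dose, say 16 µg/mL, and expect everything to saturate. But that is the MIC of your shortest compound and four times the MIC of your longest. In this family, fluorescence goes up until roughly the MIC and then comes down, and close relatives come down by different amounts. You could draw a lovely optimum in chain length that reflects your choice of dose. Keeping under the critical micelle concentration won't save you, since the drop can appear at half that value.

So give every analogue its own curve, from an eighth of its MIC to four times it, with LPS and without. If it climbs or flattens and the LPS-free signal holds steady, keep everything. If it turns down only with LPS, stay below the turn. If both turn down, dose lower or find another assay.

Too little compound for that? Try an eighth, a quarter, a half and one MIC first, and look at each curve. Then choose a molar concentration at which all four are still climbing, and plot those responses against chain length.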